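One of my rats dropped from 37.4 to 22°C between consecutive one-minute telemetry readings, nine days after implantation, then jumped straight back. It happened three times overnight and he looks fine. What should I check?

This is almost certainly a recording artifact. A rat's body cannot lose and regain 15°C in minutes, and real hypothermia would show intermediate readings.

The likeliest cause is a weak or interrupted signal being converted into a false value. Check whether signal strength or activity dropped out at the same timestamps, then watch the live trace while he visits the corners and rears. If it fails in one spot, reposition the receiver, reseat its cable, and move metal objects and power supplies away.

Since 22°C is about room temperature, also look for a spare transmitter left switched on nearby, which the receiver could pick up when his signal fades. Simultaneous glitches in other cages would point to shared interference or the acquisition system.

If nothing turns up, swap receivers with another rat overnight. A fault that stays with the receiver implicates it or its location, while one that follows him suggests the implant, so check its remaining battery life and send the raw trace to the manufacturer.

Keep the raw file and mark those points as missing before averaging, using one rule for all animals, such as rejecting isolated jumps over 2°C in a minute. He can stay in the study with routine weight and wound checks. Call the vet if a drop is sustained or he seems unwell.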